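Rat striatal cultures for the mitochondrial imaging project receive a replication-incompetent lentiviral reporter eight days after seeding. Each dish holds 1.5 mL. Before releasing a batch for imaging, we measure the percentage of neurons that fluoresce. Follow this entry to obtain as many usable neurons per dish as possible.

1. Make fresh 90 U/mL bovine testicular hyaluronidase in warm complete medium. It loosens the hyaluronan around maturing neurons, which appears to block some vector given alone.
2. Combine 500 µL with conditioned medium and vector totalling 1 mL in the dish. The resulting 30 U/mL should improve coverage, whereas much higher concentrations kill cells.
3. Postpone feeding for at least two days to allow digestion and uptake.
4. After a week, compare neuronal labelling, survival and mitochondrial behaviour with an enzyme-free dish, because the supporting evidence comes from cortical cells.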